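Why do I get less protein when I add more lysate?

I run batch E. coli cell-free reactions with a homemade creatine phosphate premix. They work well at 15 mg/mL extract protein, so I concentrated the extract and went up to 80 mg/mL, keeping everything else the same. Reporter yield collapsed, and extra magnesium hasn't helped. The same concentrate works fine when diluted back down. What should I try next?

Best answer: Raise your nucleoside triphosphates (NTPs). Their optimum climbs with extract concentration, so a premix designed for 15 mg/mL can leave you with only about a fifth of the usual yield at 80 mg/mL. Magnesium alone generally won't repair that.

Make the premix without NTPs and add them separately. Take 1× as 1 mM each of ATP and GTP plus 0.67 mM each of CTP and UTP. With 80 mM creatine phosphate and 0.4 mg/mL creatine kinase, begin at 2× and about 14 mM added magnesium.

Run 1×, 2× and 3× at both extract concentrations. You need both because high NTP levels inhibit dilute reactions, so optimizing there would point you the wrong way. If yield is still climbing, continue toward 6×. Then retune magnesium, counting what the extract brings in. Each 1× adds about 3.3 mM of nucleotide that binds it.

Expect to regain much of the loss, with little gain beyond your original yield. These amounts rest on limited evidence, so confirm your optimum on another day.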